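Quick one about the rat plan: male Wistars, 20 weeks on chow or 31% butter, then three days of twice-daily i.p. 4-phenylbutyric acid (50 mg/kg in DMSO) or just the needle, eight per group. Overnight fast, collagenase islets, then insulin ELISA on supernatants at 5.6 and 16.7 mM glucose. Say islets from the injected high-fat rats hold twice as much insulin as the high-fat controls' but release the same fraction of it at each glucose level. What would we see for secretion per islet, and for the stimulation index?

Secretion per islet is insulin content multiplied by the fraction released, so we can work it through with made-up numbers. Suppose a high-fat control islet holds 50 ng and releases 1% at 5.6 mM glucose and 4% at 16.7 mM. That gives 0.5 and 2 ng, for a stimulation index of 4. A treated islet holding 100 ng and releasing the same fractions gives 1 and 4 ng, and its index is also 4. Content cancels because it multiplies both parts of the ratio.

The ELISA could distort that if the treated, high-glucose supernatants ran off the top of the standard curve, which would make their index look falsely low. A twofold difference is easily handled by ordinary dilution, though, so I wouldn't expect trouble with samples read within range.

The needle-only group does limit what you can credit to the drug. Your treated rats get six doses of DMSO as well as 4-phenylbutyric acid, and DMSO is biologically active, including as a chemical chaperone. How much it contributes depends on the volume injected. That leaves the arithmetic intact, but you would need a matched DMSO group to attribute the extra insulin specifically to 4-phenylbutyric acid.

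You would see about twice the secretion per islet at both 5.6 and 16.7 mM, with an unchanged stimulation index. The absolute increment between low and high glucose would also double, while secretion normalised to content would be identical. I'd describe that as more insulin stored and proportionally more released, whether from larger islets or more insulin per beta cell, with no evidence of improved relative glucose responsiveness.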